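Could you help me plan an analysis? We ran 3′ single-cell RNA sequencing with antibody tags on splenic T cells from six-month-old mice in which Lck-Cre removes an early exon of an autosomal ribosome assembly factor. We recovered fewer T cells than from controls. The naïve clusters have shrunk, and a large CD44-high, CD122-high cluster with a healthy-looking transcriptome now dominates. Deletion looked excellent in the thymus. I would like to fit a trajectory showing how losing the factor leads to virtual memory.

Hold the trajectory until you know whether that cluster is mutant. Lck-Cre, like CD4-Cre, leaves some cells undeleted. If mutants persist or divide poorly, these escapees can expand in the depleted compartment and acquire the very markers you see. Your reads are unlikely to settle this, because 3′ sequencing usually misses an early exon, and the deleted allele may still be transcribed.

1. Obtain absolute CD4 and CD8 subset counts at roughly 2, 6, and 12 months. A cluster's share can rise simply because others shrink.
2. Most importantly, sort naïve, CD62L+CD44+, and CD62L−CD44+ cells from both lineages in young and older mice. Run genomic PCR that distinguishes floxed from deleted alleles. Include subsets whose frequencies look normal. The thymic result cannot stand in for any of them.
3. Where both bands appear, run qPCR. Take ΔCt as the floxed exon's Ct minus that of an unaffected locus, and subtract the ΔCt of Cre-negative floxed cells to get ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). Between r and min(2r, 1) of the cells carry an intact copy, so remove that share from your mutant counts.
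4. Study the defect in young mice, using subsets with confirmed deletion. A 14-day BrdU pulse and 60-day chase helps separate low production from poor persistence.
5. Transfer dye-labeled naïve mutants into Rag-deficient hosts. Check homing on day 2 and division on days 4 to 7. Cells that arrive but cannot divide are unlikely to have built your cluster.
6. To address true memory, delete inducibly after a primary response.

If the cluster retains the gene, report mutant loss with compensatory outgrowth and drop the trajectory, which would join cells of different genotypes. That finding alone will not distinguish poor survival from poor proliferation. If the cluster is fully deleted, altered differentiation and homeostatic expansion of mutants both remain worth testing.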